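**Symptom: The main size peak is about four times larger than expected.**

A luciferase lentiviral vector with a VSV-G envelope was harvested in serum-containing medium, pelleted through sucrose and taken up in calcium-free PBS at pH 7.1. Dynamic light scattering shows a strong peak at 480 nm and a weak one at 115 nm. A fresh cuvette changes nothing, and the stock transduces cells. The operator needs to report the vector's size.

**Likely cause:** With little serum protein per virion, this vector can self-aggregate despite its negative charge. Filtering away the supposed debris may discard half the p24 capsid protein.

**Action:**

1. Run unfiltered vector, buffer and an identically processed mock at fixed attenuation and position. Compare their correlation curves.
2. Calculate R as large-peak intensity divided by free-virus intensity. It does not count particles.
3. Most importantly, raise the serum-to-virus ratio. Add a serum series including 10% to several vector dilutions, counting residual serum and staying below pH 7.4. Expect R to drop well below 1 if clusters disperse.
4. Serum scattering alone can lower R, so confirm that a treated portion keeps its signal through a 0.2 µm filter.
5. Verify that anti-VSV-G antibody and magnetic beads deplete the original large peak.

If these checks agree, report both clusters and free virions, stating the buffer. Clustered vector may still be active. The supporting evidence comes from one laboratory, so run these checks on each new formulation.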